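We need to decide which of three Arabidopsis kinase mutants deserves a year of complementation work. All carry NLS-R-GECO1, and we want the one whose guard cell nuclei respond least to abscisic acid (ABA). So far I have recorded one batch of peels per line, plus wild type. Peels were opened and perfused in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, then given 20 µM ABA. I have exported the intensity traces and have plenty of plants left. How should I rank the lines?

Record them again before ranking, because your perfusion buffer can itself generate peaks. Its 20 µM CaCl₂ is enough to drive nuclear fluctuations despite the high potassium. A mutant that barely responds to ABA may still fluctuate normally in this buffer, so you could discard your best candidate. Since ABA responses are irregular too, you cannot reliably subtract the background from your existing traces.

1. Prepare your present buffer and a recording version that lacks only CaCl₂. Do not add a chelator.
2. Run wild type in each for the full recording time, including a switch to vehicle alone. This check matters because support for the omission is limited to one laboratory and one nuclear sensor. If traces without calcium are not flat, look for calcium carryover or focus drift. Confirm that wild type still responds to ABA in the recording version.
3. For each genotype, open stomata for three hours in light in the full buffer.
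4. Mount a peel, perfuse with the recording version, and image every ten seconds for five minutes. Transfer peels only as you need them, since long calcium withdrawal could weaken responses.
5. Apply 20 µM ABA, still without added calcium, and record for 45 minutes.
6. End with 100 mM CaCl₂ for five minutes. A silent nucleus counts as a nonresponder only if this confirms that its sensor works.
7. Calculate y = (F − F₀)/F₀, taking F₀ as the mean of the 30 baseline frames. Score each rise and fall of at least 0.5 as a peak, after checking that threshold against your noise.
8. Calculate the area under each trace by summing (y₁ + y₂)(t₂ − t₁)/2 across consecutive frames.

Then rank the mutants by how far their peak counts and areas fall below those of wild type recorded alongside them.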